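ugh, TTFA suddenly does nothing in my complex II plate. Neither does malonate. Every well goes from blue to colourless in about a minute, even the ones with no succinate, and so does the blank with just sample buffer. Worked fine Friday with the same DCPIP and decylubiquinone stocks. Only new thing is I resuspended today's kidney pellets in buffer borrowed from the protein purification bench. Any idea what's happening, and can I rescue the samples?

The borrowed buffer almost certainly contains DTT, mercaptoethanol or TCEP. These reduce DCPIP directly, so inhibitors make no difference. Check the recipe, then add a little to DCPIP alone, alongside Friday's buffer. Only the borrowed one should bleach it.

The samples are probably recoverable because complex II is membrane bound. Dilute at least tenfold in your usual cold buffer, spin at 10,000 to 12,000 g for 10 minutes at 4 °C, and wash twice more, or until the supernatant stops bleaching DCPIP. If the buffer also contained detergent, use a desalting spin column, since solubilized enzyme won't pellet.

Try one sample first, remeasure protein, and confirm that activity needs succinate and responds to malonate and TTFA. For comparisons with Friday, put a control through the same buffer exposure and washes.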